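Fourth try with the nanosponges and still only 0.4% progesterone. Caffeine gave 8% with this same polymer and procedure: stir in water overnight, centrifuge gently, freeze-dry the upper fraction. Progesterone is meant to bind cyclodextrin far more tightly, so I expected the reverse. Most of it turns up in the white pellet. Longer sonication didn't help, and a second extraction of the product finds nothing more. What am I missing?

Probably too little progesterone dissolves in water to load the polymer, however tightly it binds. You're also discarding product, as nanosponges are insoluble and largely sediment, taking bound progesterone along. Caffeine dissolves and stays in the upper fraction, bound or not, so its 8% may be mostly free drug.

Load from absolute ethanol and keep the solid. Ethanol weakens binding, but the extra dissolved drug can more than compensate.

1. Check that a little polymer stays insoluble and doesn't turn sticky in ethanol.
2. Dissolve 100 mg progesterone in 10 mL, add 50 mg polymer and stir for 48 hours at room temperature in the dark.
3. Filter, dry for about three days at 25 °C and assay an ethanol extract. Save the filtrate, which holds most of the drug.

The gain depends on drug and polymer, so run water and 50% ethanol alongside, recovered identically.

Check the products and your old pellet for free crystals by DSC against a physical mixture (melting near 130 °C), or under polarised light. If the pellet has few, freeze-dry and assay it too. If you need the fine fraction, mill and size the polymer before loading.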